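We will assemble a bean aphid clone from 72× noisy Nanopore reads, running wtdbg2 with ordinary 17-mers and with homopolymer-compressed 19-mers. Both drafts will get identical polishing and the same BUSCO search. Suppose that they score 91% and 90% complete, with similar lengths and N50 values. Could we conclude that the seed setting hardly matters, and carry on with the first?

That inference goes from two sets being the same size to their having the same members. Totals can agree closely while the contents differ, because gains in one place cancel losses in another.

On your figures, the second draft's complete genes could all lie within the first's. At the other extreme, it could contain the whole 9% that the first lacks. The percentages cannot distinguish these cases, nor do similar N50 values show that the breaks coincide. You could declare the setting irrelevant just when it offered a way to improve your genome.

The two wtdbg2 seed types can in fact yield different genes and different breaks, probably because they detect different overlaps, and a merge can then exceed both inputs on both counts. Whether yours will needs checking.

Open the full BUSCO tables and count the identifiers complete only in the 90% draft. If they made up 3% of those searched, your rough ceiling would be 94%, although not all would transfer. Align the drafts to look for extra joins too. If you find genes or joins, merge the raw assemblies with quickmerge, using the more complete as query, `-ml 10000` and `-l` near the other's N50. Polish it as you did the inputs, and adopt it if completeness and contiguity both increase with a believable size and no appreciable rise in duplication.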